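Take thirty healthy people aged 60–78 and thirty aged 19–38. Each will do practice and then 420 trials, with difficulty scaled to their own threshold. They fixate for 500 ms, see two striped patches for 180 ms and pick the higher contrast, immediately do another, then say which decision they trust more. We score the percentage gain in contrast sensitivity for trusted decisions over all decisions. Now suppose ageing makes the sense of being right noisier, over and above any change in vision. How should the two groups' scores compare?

We should expect the older group to score lower on average. Both groups should still show a positive gain, provided that their confidence carries some information about being right, and individual scores will probably overlap.

The gain arises because the sensory evidence varies from one decision to the next. If we can tell when our evidence was good, the decisions we trust will be correct more often, and their psychometric function will be steeper than that for all decisions. If we add noise to that judgement, we more often pick the weaker decision of the pair. The trusted set then comes to resemble a random half of all decisions, and the gain shrinks towards zero. Poorer vision is largely taken care of, because we scale difficulty to each person's threshold and express the gain relative to that person's own sensitivity.

We might wonder whether older people would score lower simply because they have to remember the first decision while making the second. For that to drive the result, they would have to lose track of it on a substantial share of trials. Here they need only retain one impression of certainty for roughly a couple of seconds, through one further simple judgement, in a task they have practised. The patches themselves need not be remembered. That is a light load for healthy people of 60 to 78, and any occasional forgetting would make their choices slightly more random, adding a little to the predicted difference without reversing it.

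With 420 trials, we have 840 decisions per person, of which 420 are trusted, enough for a reasonable estimate of both sensitivities. The size of the gap will depend on how much noise ageing adds, but we expect trusted decisions to show a smaller percentage advantage in the older adults.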